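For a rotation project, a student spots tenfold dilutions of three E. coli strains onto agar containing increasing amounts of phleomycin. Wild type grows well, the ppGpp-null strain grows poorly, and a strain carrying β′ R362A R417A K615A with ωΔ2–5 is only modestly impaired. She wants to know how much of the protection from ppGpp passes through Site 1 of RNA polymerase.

1. Do her plates show that Site 1 matters little?

They do not. Her allele chiefly removes phosphate contacts and leaves most of the guanine pocket, so it may retain function.

2. Which strain would answer her question?

She needs β′ K615A I619A D622A Q623A with normal ω. Losing base recognition nearly reproduces ppGpp-null sensitivity, revealing a dominant role.

3. What must she check before trusting a mild phenotype?

She must establish that binding is lost, by titrating purified mutant elongation complexes against radiolabeled ppGpp alongside a wild-type control.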